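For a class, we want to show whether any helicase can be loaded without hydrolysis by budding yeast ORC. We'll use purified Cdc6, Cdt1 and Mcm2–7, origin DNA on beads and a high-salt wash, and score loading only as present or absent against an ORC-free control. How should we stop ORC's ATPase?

The usual tool is Orc4-R267A, and any such mutation can damage a second function that shares its machinery. YAP S94A, for example, weakens ties to two partners when aimed at one. R267A also loses ATP-stimulated origin binding in stringent gel shifts, so using it exaggerates how much hydrolysis matters.

But you aren't asking how much. Weak binding may thin your band, but it cannot create loading, and this mutant is known to retain some.

Use R267A with ATP in your ordinary loading buffer. ATPγS, the better choice for ORC alone on DNA, would inhibit Cdc6 and Mcm2–7 too. Salt-resistant helicase above the ORC-free control answers your question with a yes.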